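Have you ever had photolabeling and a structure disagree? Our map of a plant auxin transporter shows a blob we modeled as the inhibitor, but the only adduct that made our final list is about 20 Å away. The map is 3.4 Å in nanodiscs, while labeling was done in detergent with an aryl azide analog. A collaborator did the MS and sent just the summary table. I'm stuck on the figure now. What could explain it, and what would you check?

My best bet is incomplete MS reporting or coverage, so your model may be fine. Check these in order.

1. Pocket adducts may have been filtered out or missed. Request coverage, unfiltered assignments, localization scores and raw files first. Ask whether the list required competition, since a weak, hydrophobic inhibitor may fail to protect a real site. Revisit adducts within about 11 Å of the blob, favoring those that saturate in a probe titration.
2. The adduct may be nonspecific, since aryl azides form intermediates that can diffuse to distant nucleophiles. Test competition with the parent inhibitor, treating no protection as unresolved.
3. Detergent or the azide may alter binding. Confirm the analog inhibits, then label in nanodiscs.
4. The blob could be lipid at 3.4 Å. Compare half maps and an inhibitor-free map.

Remeasure from the modeled azide position too. For now, show the density and adduct as separate observations, stating both conditions. If it stays ambiguous, mutate each site and measure baseline transport and inhibition.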